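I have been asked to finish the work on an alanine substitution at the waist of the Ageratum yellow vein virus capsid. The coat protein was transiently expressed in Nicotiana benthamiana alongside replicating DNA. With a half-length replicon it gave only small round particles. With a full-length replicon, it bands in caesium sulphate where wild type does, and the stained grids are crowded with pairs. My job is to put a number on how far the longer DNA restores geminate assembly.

I should count a pair as geminate only if a straight dividing line crosses its full width. With full-length DNA, a protein unable to build the waist can still make plenty of doubles, which are two complete isometric shells with rounded outlines. Counting those could turn total failure into apparent rescue. The band cannot settle this, because density mainly reflects the protein-to-DNA ratio.

I need wild type expressed the same way at both DNA lengths, with replicons that make no coat protein. Handling must match, since doubles seem to separate easily. I will fix my criteria on wild-type images, then score coded images for geminates (G), doubles (D) and singles (I), keeping ambiguous particles apart.

I will report G/(G + D + I) and G/(G + D). Zero geminates among n particles gives a 95% upper limit near 3/n. This scoring is unvalidated, so I will check doubtful junctions by comparing class averages with a known geminate structure.

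If only wild type shows straight junctions, the mutant makes shells but has a disrupted interface. For now, my notes will say "paired particles".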